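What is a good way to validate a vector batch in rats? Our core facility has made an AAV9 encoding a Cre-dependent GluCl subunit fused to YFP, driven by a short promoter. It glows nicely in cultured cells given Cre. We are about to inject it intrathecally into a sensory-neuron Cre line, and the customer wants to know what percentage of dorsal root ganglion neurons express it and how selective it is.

Most people would stain with anti-GFP and count bright cells, but a channel fusion that is visible in culture can be barely above background in ganglia. You could reject a useful batch, or overlook faint expression in the wrong cells. This concern comes from qualitative experience in mice, so check it in rats by comparing methods on neighbouring sections.

Base your report on amplified in situ hybridisation for YFP mRNA, which works however little protein accumulates. Pretreat fixed cryosections with hydrogen peroxide and protease, apply the probe for two hours at 40°C, then amplify, develop and counterstain neurons. Verify RNA preservation with a positive-control probe.

Take matching sections through the same procedure with a negative-control probe and image everything identically. A neuron counts when its intensity exceeds their background mean by more than two standard deviations. Report positives over total, from around 300 neurons or more per rat.

For selectivity, inject Cre-negative rats with that batch, since only animals carrying the vector can reveal leak. Also check that positive cells have the expected sizes, and probe the spinal cord.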